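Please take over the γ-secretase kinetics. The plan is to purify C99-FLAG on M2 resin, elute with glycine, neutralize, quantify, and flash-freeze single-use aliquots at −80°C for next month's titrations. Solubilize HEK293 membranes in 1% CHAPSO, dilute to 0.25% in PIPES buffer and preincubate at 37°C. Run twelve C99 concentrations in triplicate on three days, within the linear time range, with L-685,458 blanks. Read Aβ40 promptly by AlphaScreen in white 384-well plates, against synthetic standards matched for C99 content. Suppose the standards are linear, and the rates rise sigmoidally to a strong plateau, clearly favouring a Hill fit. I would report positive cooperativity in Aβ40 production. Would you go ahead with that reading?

A Hill fit speaks to cooperativity only if the signal tracks product and the available substrate tracks what we add. The detection side looks well covered. C99 could compete for an assay antibody, and AlphaScreen beads can saturate, but linear, C99-matched standards argue against both. The inhibitor blanks account for background, and working within the linear time range makes enzyme decay an unlikely explanation.

The substrate's history worries me more. C99 is a hydrophobic membrane fragment that self-associates through its transmembrane helix and Aβ region. Acidic glycine releases it from the resin but can also disturb its conformation, and neutralization takes it through its isoelectric region. Freezing then concentrates protein, salt and detergent between ice crystals. Single-use aliquots avoid repeated damage, but one cycle may still produce aggregates, and you will have quantified the protein beforehand.

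A fixed inactive fraction would merely rescale the concentration axis. However, oligomers that redistribute on dilution into 0.25% CHAPSO, below its nominal critical micelle concentration, could change the curve's shape. Aggregation at high concentrations could impose an early plateau, while saturable loss to plastic could depress the lowest points. Three days of assays would reproduce this faithfully, and the standards would miss it because they never require C99 to be cleavable.

The stock also brings glycine, salt and any purification detergent with it. Unless these are balanced, you are titrating them too, and γ-secretase is very sensitive to its detergent and lipid surroundings.

I would hold off on reporting cooperativity. I am fairly sure this design cannot distinguish it from a substrate preparation artefact, though unsure which is responsible. I would first compare frozen C99 with a never-frozen preparation freshly cleared of aggregates by size exclusion, and keep the amount of stock buffer identical in every reaction. If the sigmoid disappears, handling probably caused it. If it persists, apparent positive cooperativity becomes a defensible description.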